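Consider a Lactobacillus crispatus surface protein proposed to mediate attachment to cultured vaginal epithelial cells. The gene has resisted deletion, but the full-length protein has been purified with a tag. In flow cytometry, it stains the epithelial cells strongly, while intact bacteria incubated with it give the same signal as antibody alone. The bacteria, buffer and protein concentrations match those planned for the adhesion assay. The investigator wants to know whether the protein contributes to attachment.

The usual first move is to add the full-length protein and look for reduced adhesion, and here that is correct. This approach misleads when the protein binds bacteria as well as host cells, because it then ties the two together and a truncated competitor is needed. This preparation leaves bacteria unstained under assay conditions, so there is no reason to shorten it.

Add the protein with the bacteria for one hour, beginning at 0.1–10 µg/ml, and treat matching wells with an irrelevant protein. Wash the cultures and determine the number of bacteria per epithelial cell. Divide the test value by the control value to obtain R, and report percent inhibition as 100 × (1 − R).

A decline with dose indicates that the protein occupies sites the bacteria use. Related proteins may use those sites too, so genetic confirmation remains desirable should it become possible. If adhesion is unchanged, establish that the dose saturates the cells. Then consider redundant adhesins and repeat the assay on a second epithelial line.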